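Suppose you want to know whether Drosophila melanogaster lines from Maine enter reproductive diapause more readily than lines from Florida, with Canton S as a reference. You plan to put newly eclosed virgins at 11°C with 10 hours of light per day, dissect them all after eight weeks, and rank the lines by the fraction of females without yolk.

Will Canton S be deeply arrested at eight weeks?

No, its deep arrest is temporary. Expect yolk in roughly half at 1–2 weeks, under a tenth at 3, half at 6–9 and 70% at 12.

Will the wild lines follow that schedule?

That is unknown. Backgrounds differ, and w1118 simply gains yolk throughout, so a ranking could depend on the week chosen.

What should you do?

Dissect every line at 1, 2, 3, 6, 9 and 12 weeks, and choose endpoints from those curves. If Canton S gets only one dissection, make it week 3.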